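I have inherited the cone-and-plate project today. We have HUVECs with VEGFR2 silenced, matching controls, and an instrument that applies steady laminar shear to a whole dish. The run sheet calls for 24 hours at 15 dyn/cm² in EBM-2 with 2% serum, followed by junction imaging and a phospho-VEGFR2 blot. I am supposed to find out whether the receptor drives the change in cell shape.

The liquid under the cone needs my attention first. In that EBM-2 mixture, HUVECs can align and stretch normally with VEGFR2 knocked down. In M199 they depend on it for both, even with growth supplements omitted. Following the sheet could hand me a negative that applies to just one medium. The blot won't settle things, because shear phosphorylates VEGFR2 in EBM-2 too.

I'll split each donor's cells between the two bases, holding serum at 2% and switching four hours ahead. Shear stress depends on viscosity, so I'll set the cone speed to deliver 15 dyn/cm² in each. Tie-2 knockdown should disrupt the response in either, which gives me a positive control, though some of those cells may lift in lean M199.

For each dish, I'll score axis ratio and the parallel and perpendicular fractions against the local flow direction. Then I'll test whether the silencing effect differs between media. Support for the medium effect is still slim, so that interaction is also my check that it holds on this instrument.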